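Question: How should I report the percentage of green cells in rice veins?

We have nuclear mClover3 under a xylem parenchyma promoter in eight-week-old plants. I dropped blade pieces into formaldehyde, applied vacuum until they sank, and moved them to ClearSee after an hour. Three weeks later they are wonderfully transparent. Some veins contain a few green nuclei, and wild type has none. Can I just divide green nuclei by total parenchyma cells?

Best answer: Fluorescent proteins need different amounts of fixation to withstand ClearSee in rice blades, so your percentage may be too low. While tdTomato gets by on 1.5 hours, mClover3 requires scraping plus three hours, regardless of sinking.

Take new leaves and scrape the wet upper face two or three times. Vacuum-fix for the full period in fresh 4% formaldehyde with 0.1% Silwet L-77, venting and reapplying five times initially and every 15 minutes afterwards. Then wash and clear. How much signal is lost is uncertain, and wild type cannot show it, so compare with live scraped tissue before counting.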